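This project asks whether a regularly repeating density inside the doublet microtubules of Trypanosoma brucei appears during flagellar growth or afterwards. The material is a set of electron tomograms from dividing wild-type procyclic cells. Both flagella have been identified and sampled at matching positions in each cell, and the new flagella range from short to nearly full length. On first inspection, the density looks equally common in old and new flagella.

The analysis will compare the two flagella directly. Similarity between them needs further confirmation when it comes from an endogenous C-terminal fusion, because such tagging can make a late protein arrive early, possibly through loss of the native 3′ untranslated region or altered binding. These tomograms come from wild-type cells, with gene and protein intact, so that concern does not apply and no tagged lines are required.

1. We will score only segments clear enough to show the density if it is present, with the scorer unaware of flagellum age.
2. We will count densities per micrometre of scorable doublet.
3. We will divide the new flagellum's value by the old flagellum's, treating each cell as one observation.
4. We will plot that ratio against the length of the new flagellum.

Values near one throughout growth will be reported as formation during assembly. Values well below one in growing flagella will be reported as later formation. Either conclusion will apply to the native structure.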